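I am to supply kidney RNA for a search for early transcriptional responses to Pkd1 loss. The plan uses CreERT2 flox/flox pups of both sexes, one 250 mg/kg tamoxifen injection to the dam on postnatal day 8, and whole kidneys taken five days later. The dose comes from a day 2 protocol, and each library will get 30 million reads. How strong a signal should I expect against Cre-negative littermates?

The signal depends on how much tissue is actually mutant, and my only grounds for estimating that come from younger animals. A dose fixes what goes in. What it achieves depends on the recipient, and a newborn is changing daily.

I couldn't work out the size of that change from body weight. It is a particular fact about kidney Pkd1 that measured deletion slides from roughly 30% on day 2 to below 10% on days 3–5, and to around 1% by day 8. The evidence is limited and the reason unknown. Still, my libraries would probably contain almost entirely normal RNA, and I might read a flat result as meaning that cells are slow to respond to losing the gene.

Before ordering sequencing, I'll measure Pkd1 deletion after day 8 and day 2 dosing in several litters, with uninduced controls. Comparing copy numbers inside and outside the floxed segment won't suffice, since excised circles can linger and pass for intact alleles. I'll confirm each age with a calibrated recombined-junction assay, sized for 1% or less, pooling 100 ng wells to reach 100 positives. If bulk RNA needs more deletion than day 8 delivers, I'll propose inducing on day 1 or 2.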